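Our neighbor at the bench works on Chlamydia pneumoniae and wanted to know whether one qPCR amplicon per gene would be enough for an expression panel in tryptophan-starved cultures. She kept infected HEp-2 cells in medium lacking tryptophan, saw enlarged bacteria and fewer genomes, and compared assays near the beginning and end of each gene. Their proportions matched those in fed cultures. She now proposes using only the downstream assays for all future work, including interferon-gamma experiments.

Chlamydia can look persistent without being starved severely enough to lose RNA downstream of tryptophan codons. In C. trachomatis L2, medium withdrawal can leave ytgCR unpolarized although indolmycin or interferon-gamma polarizes it. Her assays might therefore agree now and diverge under interferon-gamma, making downstream loss look like reduced expression of the whole gene.

The evidence is narrow and may not transfer between species, so she should test this directly. She needs replete cultures, tryptophan-free cultures with vehicle or indolmycin, and her intended interferon-gamma treatment. The L2 doses, 120 µM indolmycin and 0.5 ng/mL interferon-gamma, are only starting points for titrating dose and timing.

For each gene, she should compare 2^(Ct5′ − Ct3′) with the replete value, using primers of 95–105% efficiency and a tryptophan-free gene for specificity. Most importantly, she needs a transcript whose ratio demonstrably falls in her species. The ytg operon is a candidate to verify. If nothing responds, the validation remains inconclusive. If the control responds, single assays are reasonable for genes that stay steady under those conditions.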